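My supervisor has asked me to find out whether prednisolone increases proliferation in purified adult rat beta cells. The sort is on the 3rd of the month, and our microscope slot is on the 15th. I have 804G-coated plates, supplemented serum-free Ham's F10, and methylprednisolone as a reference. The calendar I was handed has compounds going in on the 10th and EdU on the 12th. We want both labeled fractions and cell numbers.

Counting from seeding, that calendar puts the first dose on day 7. These cells can lose their glucocorticoid response by day 6 while nearly all remain alive, so I could get healthy, flat wells and learn nothing about prednisolone.

I will keep the microscope slot and start dosing on the 4th, which is day 1. Day 3 is my deadline, since the window is thinly documented and days 4 and 5 are untested. I need not worry about the effect running out, because uninterrupted exposure recruits cells for about two weeks.

On the 4th I will take baseline counts and add prednisolone, vehicle or 1 µM methylprednisolone. Medium and compounds get renewed on the 7th, 10th and 13th. EdU stays at 10 µM from the 12th to the 15th, including through that last change.

Labeling alone does not prove expansion, so I will count whole parallel wells with Hoechst and propidium iodide, dividing live counts by vehicle and, separately, by baseline. I expect roughly 1.5-fold from the reference. If it fails despite the early start, I will check dose, glucose and EdU detection.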